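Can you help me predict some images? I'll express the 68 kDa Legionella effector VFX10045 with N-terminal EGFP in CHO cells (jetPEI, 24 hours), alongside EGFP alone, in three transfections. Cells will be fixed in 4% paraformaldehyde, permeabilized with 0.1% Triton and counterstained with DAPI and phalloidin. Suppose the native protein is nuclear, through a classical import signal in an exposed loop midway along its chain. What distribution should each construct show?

EGFP alone is about 27 kDa and has no targeting signal, so it diffuses through nuclear pores and equilibrates between compartments. The fusion is about 95 kDa, too large for efficient passive entry, so its location depends on active import.

Could the tag interfere with that? It would have to cover the signal or misfold the effector. An N-terminal tag is a real threat to signals that must sit at the N terminus, but yours is in an exposed loop roughly 300 residues along the chain. EGFP generally folds as a separate domain, and importin α/β readily carries cargo of this size, so import should proceed normally, with ample time in 24 hours.

Expect EGFP–VFX10045 to be predominantly nuclear in all three transfections, overlapping DAPI, with little green signal in the cytoplasm outlined by phalloidin. EGFP alone should appear diffuse throughout both cytoplasm and nucleus, often slightly brighter over the nucleus, but without the fusion's strong nuclear enrichment.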